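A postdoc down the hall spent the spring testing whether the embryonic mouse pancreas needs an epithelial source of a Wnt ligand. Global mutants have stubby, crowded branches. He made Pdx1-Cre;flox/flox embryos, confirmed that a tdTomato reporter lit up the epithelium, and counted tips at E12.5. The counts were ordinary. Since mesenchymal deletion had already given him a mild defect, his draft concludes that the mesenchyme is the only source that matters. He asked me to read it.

The draft claims more than the cross can show. Pdx1-Cre acts early, but it may delete this particular allele incompletely, and cells that escape can provide ligand to those around them. A later driver for the same epithelium can reveal a phenotype that the standard one misses. The mesenchymal defect does not settle the matter, because both compartments may be needed.

The first two steps below matter most.

1. He should quantify the floxed exon in epithelium sorted during branching. The tdTomato signal proves recombination only at the reporter locus. For a deleted allele fraction p, the null cell fraction falls between max(0, 2p − 1) and p. A value of 0.7 would leave 30–60% of cells able to make ligand.

2. He should repeat the experiment with an independent driver such as Ptf1a-Cre, including Cre-only embryos. If deletion is partial, a flox/null cross also helps, since each cell then needs only one recombination event.

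3. He should measure what goes wrong in the global mutant. Tip counts can miss crowding, so he needs branch angles and spacing normalized to size.

4. He should examine several stages, concentrate on branches formed after each driver turns on, and give the fraction of embryos affected. A defect may appear in only some embryos or in later branches.

5. If the lines disagree, he should compare their deletion efficiencies and look for activity outside the epithelium. Results from different labs are mixed, so only this check will tell him which line suits his allele.

6. He should replace the conclusion with: "No change in tip number was detected in Pdx1-Cre;flox/flox pancreas at E12.5. Because deletion may be incomplete, an epithelial requirement remains possible."

The word "dispensable" must wait for timely, near-complete loss, preferably with both drivers agreeing. Even then, compensation by a paralog or the mesenchyme would remain possible.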